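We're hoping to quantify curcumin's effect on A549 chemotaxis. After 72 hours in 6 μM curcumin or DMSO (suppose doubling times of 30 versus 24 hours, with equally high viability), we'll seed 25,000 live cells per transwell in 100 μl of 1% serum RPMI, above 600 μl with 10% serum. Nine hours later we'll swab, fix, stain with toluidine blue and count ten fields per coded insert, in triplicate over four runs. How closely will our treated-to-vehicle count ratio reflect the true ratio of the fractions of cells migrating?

Your count ratio should track the true ratio closely, probably reading no more than about 5% low.

The thing to check is cell division during the assay, because faster-growing vehicle cells could add to the count without any extra migration. Over nine hours, a 24-hour doubling time gives a 1.30-fold increase and a 30-hour doubling time gives a 1.23-fold increase. The ratio of those is about 0.95, so a true migration ratio of 0.50 would appear as roughly 0.47 or 0.48. That assumes full growth rates throughout, whereas recent replating and low serum in the upper chamber will probably reduce the difference.

The larger growth difference over the 72-hour pretreatment drops out because you seed equal numbers of live cells, and equally high viability gives little reason to expect unequal losses. Coded inserts protect the counting from bias. Variation between inserts and runs will probably exceed the growth effect, so average the triplicates, calculate one ratio per run, and report the geometric mean of the four with its confidence interval.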